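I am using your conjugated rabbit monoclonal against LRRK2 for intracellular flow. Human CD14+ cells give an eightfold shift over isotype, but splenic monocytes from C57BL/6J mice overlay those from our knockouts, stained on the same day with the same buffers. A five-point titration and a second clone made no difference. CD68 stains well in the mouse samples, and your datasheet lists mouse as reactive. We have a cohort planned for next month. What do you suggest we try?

My best bet is that wild-type mouse monocytes hold too little LRRK2 to detect by flow. Mouse myeloid cells tend to express much less than human ones, so even a good cross-reactive antibody can fail. Poor recognition of fixed mouse protein comes next. CD68 shows that permeabilisation works, and I would stop titrating and changing clones.

Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466) now, checking delivery time. Their roughly human levels should give a measurable signal. Then test before the cohort:

- Stain transgenic, nontransgenic littermate and knockout spleen together. If only transgenics separate, sensitivity is the limit. If neither separates, try 4% formaldehyde followed by cold 90% methanol, checking that your surface stains survive.
- Blot enriched wild-type and knockout monocytes, with lung as a positive control, using a 3 to 8% Tris-acetate gel and a knockout-validated antibody such as N241A/34. This establishes whether the protein is there.
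- Try unconjugated antibody with a PE secondary and Fc block, although amplification may not suffice. Gate B cells too, since they express LRRK2 well.

Unless wild-type monocytes reproducibly separate from knockouts, use transgenics for the flow cohort, subtracting the knockout median in every run. Report this as overexpression, which may alter cell behaviour. If native levels are essential, blot purified wild-type monocytes, adding Rab10 pThr73 with an MLi-2 control if kinase activity matters. Freeze pellets either way, and send us the lot number and plots so we can check whether the mouse listing covers flow.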